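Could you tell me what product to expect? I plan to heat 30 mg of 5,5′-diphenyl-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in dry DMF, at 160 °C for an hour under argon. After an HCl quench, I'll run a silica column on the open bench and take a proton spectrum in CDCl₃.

You are relying on very forcing conditions to break just one kind of bond. Such treatment can reach other bonds too, leaving a relative of the intended molecule that is easily accepted in its place. Protein chemists meet this when a label meant only to tag sulfur turns linked pairs of proteins into single ones, probably by breaking a fragile bridge.

Your other vulnerable bonds join sulfur to the rings. A biaryl like yours can lose one sulfur under these conditions and close to a dibenzothiophene. It would be symmetrical and lack both SMe and SH signals, so you could record it as the air-formed disulfide, 32 mass units too heavy.

Make the dibenzothiophene your leading candidate, although the precedent is narrow. Count sulfurs by accurate mass with soft ionization before considering oxidation state. Relative to starting material, the dithiol is lighter by 28.031, the disulfide by 30.047 and the dibenzothiophene by 62.019. For an early sign of closure, look for strongly deshielded bay protons, ortho to the biaryl bond, above about δ 8 and split by no more than about 2 Hz.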